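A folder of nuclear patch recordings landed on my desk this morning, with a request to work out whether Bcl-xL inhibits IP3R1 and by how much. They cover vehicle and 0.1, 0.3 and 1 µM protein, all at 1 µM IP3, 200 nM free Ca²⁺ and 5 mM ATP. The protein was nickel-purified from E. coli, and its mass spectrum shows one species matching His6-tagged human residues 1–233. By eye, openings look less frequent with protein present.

Bcl-xL recordings can mislead when the membrane anchor is missing, whether it was deleted for convenience or clipped during expression. Such protein may fold well and leave the channel untouched. Here the measured mass accounts for the entire chain, so the anchor is present. I can use these recordings and do the ordinary analysis.

1. I'll mask the condition labels and apply the same quality rules to every trace, excluding unstable seals, drifting baselines and records too short to represent gating. I'll also confirm that voltage and filtering match.

2. I'll estimate the number of channels in each patch from the highest number of simultaneous openings, taking care with quiet records, where undercounting is easy.

3. I'll identify openings with a half-amplitude threshold. For one channel, open probability is open time divided by total time. For several, I'll multiply the time at each level by the number open, add those products, and divide by total time multiplied by channel count.

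4. I'll inspect the vehicle baseline. These solutions should keep channels open roughly a quarter of the time, which leaves room to see a decrease.

5. For each dose, I'll calculate percent inhibition as 100 × (1 − mean open probability with protein ÷ mean open probability with vehicle). Each nucleus counts as one replicate, however many openings it supplies.

6. I'll plot every replicate, give confidence intervals, and compare the doses with vehicle using a test that allows for multiple comparisons. With only three concentrations, I won't claim a precise half-maximal dose.

7. In single-channel records, I'll compare open and closed durations to see how any change arises.

If the decrease holds up, I'll report that full-length Bcl-xL inhibits IP3R1 under these conditions. I'll state the construct and the IP3 concentration, and keep the conclusion to this isoform in isolated nuclei.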